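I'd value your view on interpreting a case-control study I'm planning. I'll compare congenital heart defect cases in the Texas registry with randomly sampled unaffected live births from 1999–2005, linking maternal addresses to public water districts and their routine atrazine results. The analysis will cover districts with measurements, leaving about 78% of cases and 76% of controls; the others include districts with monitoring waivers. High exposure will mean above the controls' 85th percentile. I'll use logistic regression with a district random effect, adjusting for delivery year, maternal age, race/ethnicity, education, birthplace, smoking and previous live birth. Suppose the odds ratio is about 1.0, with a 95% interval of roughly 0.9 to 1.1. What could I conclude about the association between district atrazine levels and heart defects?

You could conclude that, among births in monitored districts, living in a district with high atrazine levels shows little or no association with congenital heart defects overall. The interval is narrow enough to count against more than about a 10% increase or decrease in the odds for that comparison.

The thing I'd pause over is leaving out nearly a quarter of the mothers. Those in unmonitored districts may well differ in income, rurality or access to care. But would that move the odds ratio? Being different isn't enough. Inclusion would have to depend jointly on exposure and case status, for instance by dropping highly exposed cases more often than highly exposed controls. Here it depends on whether a district has measurements, a rule that applies equally to its cases and controls and is set without reference to any pregnancy's outcome. Your retention of 78% and 76% fits that picture. Similar percentages aren't proof on their own, but they mean the odds of being a case differ by only roughly 10% between included and excluded mothers.

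Which way would the missing districts lean? Waivers generally go to systems considered unlikely to be contaminated, so those exclusions should mostly remove low-exposure mothers from both groups. That may raise your 85th percentile somewhat, but it gives no reason to expect a real association to disappear within the districts you keep. I'm comfortable treating the restriction as defining the population your result describes.

I'd report it this way: "Among Texas births in 1999–2005 in monitored public water districts, district atrazine above the controls' 85th percentile was not associated with congenital heart defects, compared with lower levels (adjusted odds ratio 1.0, 95% interval 0.9 to 1.1)." Give the cutoff in µg/L too, so readers know what concentrations this informative null result covers.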